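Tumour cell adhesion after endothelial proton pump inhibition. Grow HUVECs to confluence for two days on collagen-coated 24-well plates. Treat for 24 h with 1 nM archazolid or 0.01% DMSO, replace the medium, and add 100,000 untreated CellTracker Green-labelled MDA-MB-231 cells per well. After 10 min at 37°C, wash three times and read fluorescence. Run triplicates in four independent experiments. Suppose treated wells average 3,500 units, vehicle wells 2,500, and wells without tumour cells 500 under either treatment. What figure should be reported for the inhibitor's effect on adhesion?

I'll follow the dye, which starts inside untreated tumour cells. It is bound to cellular thiols, so little should leak or pass to the endothelium in ten minutes. Replacing the medium removes most free archazolid, and any carryover has little time to alter the tumour cells or their brightness.

Next the cells settle and attach. Could they be sticking to collagen exposed by dying HUVECs? That would need enough bare surface to raise binding by half. With only 1 nM archazolid for a day on an established, confluent monolayer, I think such damage is unlikely, and a phase-contrast look would reveal substantial gaps. The equal blanks don't establish viability, but they do show that treatment adds no background fluorescence.

Three washes then carry away unbound cells, loosely attached cells and free dye. What remains is fluorescence from wash-resistant cells plus 500 units from the plate, liquid and monolayer. Subtracting that leaves 3,000 units for treated wells and 2,000 for vehicle, whereas the raw ratio of 1.4 would understate the effect.

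I would report that endothelial pretreatment with archazolid increased tumour cell adhesion 1.5-fold, to 150% of vehicle, which is a 50% increase.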